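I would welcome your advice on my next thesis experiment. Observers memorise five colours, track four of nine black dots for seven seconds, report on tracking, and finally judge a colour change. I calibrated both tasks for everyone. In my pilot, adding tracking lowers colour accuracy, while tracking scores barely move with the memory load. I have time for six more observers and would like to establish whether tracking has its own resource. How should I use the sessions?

A quick write-up would call tracking independent, when your schedule could produce that pattern from a shared resource. The colours must survive the entire tracking episode, which observers may put first. Your calibration and response order do not exclude this.

Spend the sessions on a rebuilt trial. Display the colours alongside ringed targets for about 1.2 seconds. During motion, drop the rings and leave the discs white and stationary, keeping objects at least 2.5 degrees apart. Finish by presenting the dot probe and colour probe at the same instant. Then ask just one question, selected randomly. This common timeline is the essential change.

Recalibrate speed and set size towards 70% correct, using about 100 trials per task. Gather around 250 responses per task and load, with visually identical single-task blocks. Fit each observer's logistic regression on task, load and their interaction.

If tracking now suffers too, perhaps by ten or more percentage points, you have mutual interference, which may include encoding. Support for this design rests on few observers, so check that yours agree in direction.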